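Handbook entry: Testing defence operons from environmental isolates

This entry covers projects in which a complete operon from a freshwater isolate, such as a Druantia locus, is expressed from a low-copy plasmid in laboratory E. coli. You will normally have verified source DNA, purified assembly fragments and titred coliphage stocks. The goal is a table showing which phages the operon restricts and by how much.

1. Choose the first host for its ability to keep the operon intact and active. This matters most, because a routine cloning strain can yield only defective copies, probably by selecting against working ones. High competence and recA deficiency do not guarantee tolerance.
2. If no such host is known, transform the wild-type assembly into several strains and compare the fractions of intact, protective clones. Evidence across systems is too sparse to recommend one universal strain.
3. Put subsequent assembly reactions directly into the chosen host. Damage acquired in an intermediate strain would travel with the plasmid.
4. Sequence whole plasmids from several colonies, since faults can lie far from junctions. Store verified clones in that same host.
5. Titre each phage on operon and empty-vector lawns in at least three biological replicates. Divide the empty-vector titre by the operon titre to obtain fold protection.
6. If clones keep showing different inactivating changes, change strain before picking more, because further colonies face the same selection. If one identical error recurs, inspect the template and primers.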